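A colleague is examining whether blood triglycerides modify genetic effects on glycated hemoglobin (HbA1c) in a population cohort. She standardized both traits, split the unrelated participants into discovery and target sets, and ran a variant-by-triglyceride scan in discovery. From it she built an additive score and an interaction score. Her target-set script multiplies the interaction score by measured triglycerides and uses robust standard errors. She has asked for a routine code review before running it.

Triglycerides have genetic determinants of their own, whose effects could depend on HbA1c. In that case, measured triglycerides (TG) include g×HbA1c, where g is a genetic value. Her interaction score would track g, making her product resemble g²×HbA1c and predict the outcome for the wrong reason. Robust standard errors do nothing about the inflated coefficient.

She should add a discovery scan, TG ~ dG + covariates, and compute the standardized score S_TG = ΣdG in the target set. This score excludes the reversed interaction. Provided it predicts TG reasonably well, she should combine it with her standardized additive and interaction scores and test the product in:

HbA1c ~ S_add + measured TG + S_int + S_int×S_TG + covariates

She must then rerun both scans and the test with the traits exchanged, correcting for both directions. Significance one way favors that direction only if the other test was reasonably powered, and it does not demonstrate causation.

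The revised test is less powerful and has mostly been evaluated in simulations. I recommend checking it against null and one-way interactions generated from her own genotypes.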